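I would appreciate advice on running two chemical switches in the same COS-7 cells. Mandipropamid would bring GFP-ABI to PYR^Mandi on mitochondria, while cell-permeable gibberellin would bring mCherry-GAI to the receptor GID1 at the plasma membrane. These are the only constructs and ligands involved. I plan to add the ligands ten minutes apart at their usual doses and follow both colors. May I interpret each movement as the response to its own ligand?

Yes, you may. One input can trigger both outputs when micromolar cell-permeable abscisic acid reaches cells carrying PYR^Mandi alongside the abscisic acid receptor. Your second switch uses gibberellin, with a different receptor and partner, and it shows no detectable cross-talk with the mandipropamid system. You add no abscisic acid, so that leak cannot arise.

Record a baseline, make your two additions, and measure each color's enrichment at its anchor against a matched vehicle well. Keep your usual doses and assign each movement to its own ligand.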